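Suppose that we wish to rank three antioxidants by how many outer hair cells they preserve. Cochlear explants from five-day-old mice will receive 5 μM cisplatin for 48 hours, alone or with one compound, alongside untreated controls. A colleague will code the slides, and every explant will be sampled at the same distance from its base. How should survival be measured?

The familiar worry, that vulnerability varies along the cochlea, is met by sampling at a fixed position. Less obvious is that the standard readout, the phalloidin-stained hair bundle, is only a token of a cell. A token that persists apart from its source records what was once present. Thus, when antibody-secreting cells are loaded into open microscopic wells, stray antibody lodges in other wells and makes their occupants appear to secrete. Here a persisting bundle would credit an antioxidant with a cell it had failed to save, and could reorder close competitors.

Cisplatin is known to produce such decapitated cells, roughly 7% at this exposure. Gentamicin produces only about 2%, so a bundles-only protocol suited to it should not be borrowed. Stain for myosin VIIa as well as with phalloidin, and inspect the optical sections beneath each bundle. Keep three tallies: bundle with body, bundle alone and body alone. Rank the compounds on the first tally, expressed as a percentage of the same tally in untreated controls.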